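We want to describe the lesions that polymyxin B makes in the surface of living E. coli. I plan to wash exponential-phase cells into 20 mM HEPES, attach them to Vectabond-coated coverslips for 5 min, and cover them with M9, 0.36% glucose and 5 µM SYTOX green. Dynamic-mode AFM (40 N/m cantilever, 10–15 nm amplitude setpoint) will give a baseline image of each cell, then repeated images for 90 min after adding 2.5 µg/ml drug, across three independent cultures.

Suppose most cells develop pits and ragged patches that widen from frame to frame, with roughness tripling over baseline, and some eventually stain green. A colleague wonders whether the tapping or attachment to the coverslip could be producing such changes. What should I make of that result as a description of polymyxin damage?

Your roughness value begins with a soft envelope, which passes through attachment, drug exposure and repeated tapping before becoming a height map. Washing and adhesion can stress it, but a smooth, SYTOX-negative baseline would argue against major damage there.

The probe is the larger concern. A 40 N/m cantilever is roughly a hundred times stiffer than those normally used on live bacteria. At 10–15 nm amplitude in liquid, forces could plausibly reach several to tens of nanonewtons, whereas gentle imaging uses around a tenth of a nanonewton. Membrane missing from a pit could therefore have been shed, indented or scraped away, and drug-induced protrusions could be swept off unrecorded. Each pass would enlarge defects and could eventually admit SYTOX. One baseline image cannot reveal cumulative wear, and even untreated cells could withstand tapping that tears a polymyxin-weakened membrane.

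Your colleague is probably right about the tapping, so I would not describe these pits or the tripled roughness as polymyxin lesions. Switch to a roughly 0.1–0.3 N/m cantilever at minimal force, and scan drug-free cells for the full 90 minutes. Also image treated cells for the first time at the endpoint, and compare SYTOX entry in unscanned neighbours. Features that appear only with drug, without previous scanning, are the ones to describe.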